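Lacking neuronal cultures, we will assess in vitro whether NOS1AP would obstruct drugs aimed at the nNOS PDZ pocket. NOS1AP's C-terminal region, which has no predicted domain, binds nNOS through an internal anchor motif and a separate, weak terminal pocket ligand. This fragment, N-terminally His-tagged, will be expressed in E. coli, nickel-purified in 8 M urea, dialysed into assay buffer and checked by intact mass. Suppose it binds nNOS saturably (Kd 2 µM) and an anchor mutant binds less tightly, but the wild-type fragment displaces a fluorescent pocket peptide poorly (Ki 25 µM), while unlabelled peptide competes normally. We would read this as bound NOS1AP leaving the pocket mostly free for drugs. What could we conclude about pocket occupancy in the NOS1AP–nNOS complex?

The proposed reading requires that the fragment has an intact pocket ligand, that the assay reports pocket occupancy, and that the purified fragment binds as native NOS1AP does.

The first two are well supported. The N-terminal tag leaves the terminal carboxylate free, intact mass should expose clipping or carbamylation, and unlabelled peptide competes normally. An inactive fraction of protein would inflate both Kd and Ki, so it would not readily explain the twelvefold gap. Could the probe simply push aside a weak terminal ligand while the anchor holds? It could, but a ligand that occupied the pocket most of the time would still impede probe binding as the complex formed, giving displacement near the Kd at low probe concentration. Under comparable assay conditions, the numbers therefore suggest that this preparation binds largely through its anchor.

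The third requirement rests on the absence of a predicted domain, which is being taken to mean that urea can do no lasting harm. Yet such a region can contain local structure that positions one motif relative to another, and dialysis may or may not restore it. Intact mass cannot see conformation. Saturable binding and the mutant show that the anchor works, but a short motif could work in an otherwise misfolded chain. There is also no native affinity against which to judge 2 µM.

This matters because a weak ligand, tethered in the right position, can fill a pocket most of the time. A fragment that had lost that positioning would bind saturably, depend on its anchor and compete poorly, exactly as supposed. The region may well be flexible and recover fully, but these results cannot distinguish the two cases.

I would conclude only that the pocket appears mostly free in complexes with the urea-purified fragment. Before extending that to NOS1AP, repeat the binding and competition measurements with the same fragment purified without denaturant. A persistent gap would support your reading, whereas a Ki approaching the Kd would indicate pocket occupancy that the original preparation missed.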